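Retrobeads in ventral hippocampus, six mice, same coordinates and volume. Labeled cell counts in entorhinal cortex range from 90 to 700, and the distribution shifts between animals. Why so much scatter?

Most likely the deposits landed in different subfields or layers. Retrobeads barely spread and entorhinal input is both laminar and topographic, so a shift of 100 to 200 µm can change how many cells label and where.

- Check placement first by mapping each bead core onto the atlas. Mostly layer II labeling suggests dentate gyrus or CA3, while layer III suggests CA1 or subiculum. Deposits missing the molecular layers label fewer cells. Level the skull carefully, measure depth from the dura, and match ages.
- Delivered volume may differ because beads clog and reflux. Look for a small core or beads along the track or in the ventricle. Mix the beads, watch the meniscus move, inject at about 30 to 50 nL/min, and wait ten minutes before withdrawing.
- Sampling or fading is likelier if the cores match. Count the same section interval across medial and lateral entorhinal cortex, keep survival time constant, and image promptly, since glycerol mountants can fade beads.

Plot counts against core position and size to see which explains more. For the next cohort, set placement criteria beforehand, allow for exclusions, and report each region's share of labeled cells alongside raw counts. If you want overall ventral hippocampal input, cholera toxin B spreads further and forgives small targeting errors.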